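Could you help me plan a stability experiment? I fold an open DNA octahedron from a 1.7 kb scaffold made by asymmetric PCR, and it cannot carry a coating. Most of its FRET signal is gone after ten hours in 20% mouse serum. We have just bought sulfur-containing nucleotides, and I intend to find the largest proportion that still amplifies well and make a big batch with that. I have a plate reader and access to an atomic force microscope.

Choosing by amplification would give you plenty of scaffold that folds badly. PCR still works with 50% α-thio-dNTPs, but the resulting particles misfold and are readily digested. Trouble is already visible at 35%, and adding staples is no dependable cure.

Aim for 15–20%, where about half the particles may last ten hours, compared with a quarter of unmodified ones.

1. For 20%, combine 160 µM normal and 40 µM α-thio-dNTP for each of the four bases. Prepare 0, 10, 15 and 35% alongside it, because the optimum is known only roughly and for one shape.
2. Gel-purify each scaffold and anneal it at 20 nM with 200 nM of each staple in TAE containing 12 mM MgCl₂.
3. Run a gel and image each preparation. Reject levels showing more unfolded scaffold than the 0% control.
4. Incubate donor-only and donor–acceptor particles in one serum lot, finishing with DNase. Calculate E = 1 − I_DA/I_D from the donor intensities with and without acceptor. The intact fraction is (E − E_digested)/(E_initial − E_digested).

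Scale up the well-folded preparation that survives best.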